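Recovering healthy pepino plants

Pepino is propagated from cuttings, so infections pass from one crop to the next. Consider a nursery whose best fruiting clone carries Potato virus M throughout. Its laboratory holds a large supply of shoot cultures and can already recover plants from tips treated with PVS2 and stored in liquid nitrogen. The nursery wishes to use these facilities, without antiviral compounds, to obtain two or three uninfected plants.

For a virus this persistent, most of the regrowth must be deliberately sacrificed. The exposure that suits storage probably protects infected cells along with the meristem. The working target is a PVS2 treatment long enough to leave only 3–5% of frozen tips growing into shoots.

To find it, expose sucrose-precultured 1 mm tips for 120, 135 and 150 minutes at 22°C, freeze them for an hour, and recover them as usual. Score organized shoots only, since surviving tips can outnumber them roughly tenfold. If about half still regrow, extend the time further. Then treat several hundred tips at the selected exposure.

Low regrowth is not sufficient in itself. Underexposure also destroys tips, yet the survivors stay infected. Prolonged PVS2 without liquid nitrogen likewise leaves the virus in place.

These settings derive from sparse experience with virus S in potato and are provisional for pepino. Screen each plant by RT-qPCR after three months, and rescreen negatives following three months of greenhouse growth. Should antivirals become acceptable, prefer four weeks on 100 mg/L ribavirin, then 60 minutes of PVS2 and freezing.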